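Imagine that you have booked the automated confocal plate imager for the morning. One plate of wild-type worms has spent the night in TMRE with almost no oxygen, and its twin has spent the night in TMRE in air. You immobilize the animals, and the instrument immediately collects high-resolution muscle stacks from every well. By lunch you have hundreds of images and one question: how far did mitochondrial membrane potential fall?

Most people would let the software find bright objects and average them. But hypoxia makes mitochondrial proteins aggregate, even in ordinary worms, and TMRE lights up those aggregates too. Selecting for brightness favors them and can hide the fall. So outline the mitochondria generously, slice by slice. Find the compact spots with one rule for both plates, pad them by a resolution width, and exclude them. Count them separately. Then compare each worm's remaining median, minus background, with the air controls. The bias hasn't been measured, so run your analysis both ways.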